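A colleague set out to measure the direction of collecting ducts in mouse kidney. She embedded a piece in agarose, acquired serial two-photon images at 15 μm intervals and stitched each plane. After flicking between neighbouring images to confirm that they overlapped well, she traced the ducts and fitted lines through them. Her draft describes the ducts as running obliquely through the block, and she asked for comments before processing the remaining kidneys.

Serial block-face planes can match their neighbours closely while drifting far apart over the full stack, often mainly along one axis. Her overlap check therefore cannot establish that the slant is real, and registering on the ducts would confuse their direction with the drift.

The remaining kidneys should be embedded with fluorescent agarose spheres about 90 μm in diameter, a few hundred to a plane. Their cross-sections stay concentric at every depth, whatever the anatomy does.

She should segment them, fit centres with uncertainties σ, drop poor fits and link nearest neighbours spanning two or more physical sections. Each bead b shared by planes i and j contributes r = (y_bi − y_bj) − (d_i − d_j). Minimising Σr²/(σ_bi² + σ_bj²), with one offset held at zero, gives every plane's offset d. The duct angle becomes arctan[(Δy − Δd_y)/Δz], and x is treated identically.

Drift may reach a few hundred microns, though that estimate comes from one setup. She should plot her own offsets against depth and verify that unused beads show no lean after correction. Until then, the claim should wait.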